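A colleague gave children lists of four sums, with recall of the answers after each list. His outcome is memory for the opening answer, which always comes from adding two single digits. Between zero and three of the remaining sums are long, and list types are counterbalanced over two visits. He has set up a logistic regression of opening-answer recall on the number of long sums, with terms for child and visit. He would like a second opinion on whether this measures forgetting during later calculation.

Data like these arise when a child computes an answer and must keep it in mind while doing more arithmetic. Lengthening the later sums makes the answer wait longer and exposes it to more processing. Recall can also depend on how the answer was produced, since children remember the results of multi-step sums less well. When answers from both short and long sums are analyzed in lists with a fixed mix, the easier answers tend to wait longest, and forgetting is understated.

Here, the analyzed answer always comes from adding two single digits. The share of long-sum answers is zero at every delay, so their extra cost cannot enter the comparison. Position is constant too, and no sum comes earlier in the list. His regression is appropriate, and he can proceed as planned.

1. He should mark the opening answer as remembered when it matches what the child said on solving it, whether or not that was arithmetically right.
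2. He should tabulate the proportion remembered after zero, one, two and three long sums, separately for each visit.
3. He should fit logit(probability remembered) = child intercept + visit + d × number of later long sums. Terms for position and the opening sum's length are unnecessary because neither varies.
4. He should check that the trend is roughly straight on the logit scale and similar at both visits before reporting one slope. Children often improve on a second visit, which his counterbalancing and visit term allow for.
5. He should report exp(d), with its confidence interval, as the factor by which each additional long sum multiplies the odds of recall.

A value below one indicates forgetting due to later calculation, through elapsed time and interference together. A value near one with a narrow interval can be taken at face value as little effect over this range.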